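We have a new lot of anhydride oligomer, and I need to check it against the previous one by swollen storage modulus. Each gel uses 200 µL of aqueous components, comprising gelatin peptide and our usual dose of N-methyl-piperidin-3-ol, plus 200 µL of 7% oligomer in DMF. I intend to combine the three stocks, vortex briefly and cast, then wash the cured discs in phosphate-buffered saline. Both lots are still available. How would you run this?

A hasty review would wrongly reject your one-step mixing and have you rewrite a sound procedure. Mixing order matters when concentrated K₂HPO₄ is the base. That salt forms a precipitate with the peptide, and cross-linking before it redissolves gives weak, uneven gels. In that case, peptide and phosphate need at least 30 s of mixing, until clear, before the oligomer goes in.

Your base is N-methyl-piperidin-3-ol, which does not cause that problem, so a separate premix has no expected benefit. The phosphate in your wash is dilute and arrives after the network has formed.

Go ahead as planned. Combine the three stocks, vortex briefly and fill the moulds promptly. Make several independent mixes with each oligomer lot on the same day, using the same peptide and base stocks. Keep the temperature, curing time and washing identical, then measure swollen storage modulus with the same rheometer settings. Judge any gap between lots against the scatter between mixes. Water content and salt-corrected dry mass will provide useful supporting checks.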